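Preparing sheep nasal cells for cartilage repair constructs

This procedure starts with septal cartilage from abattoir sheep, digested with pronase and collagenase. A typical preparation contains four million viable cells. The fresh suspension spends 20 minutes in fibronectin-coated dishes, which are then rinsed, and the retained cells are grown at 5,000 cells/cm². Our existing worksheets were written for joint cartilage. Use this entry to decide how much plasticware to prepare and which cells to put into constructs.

1. Treat the first digests as pilots. About half of fresh human septal cells can attach, against roughly a tenth of articular cells, because fibronectin binding is not confined to progenitors. Neither figure establishes the yield for sheep. Even the human evidence is limited, and laboratories report mixed results.

2. Prepare for a large catch. Provisionally multiply viable input by 0.55, allowing 0.35–0.70, and divide by seeding density. Four million cells would give 2.2 million attached, possibly 2.8 million, needing 440–560 cm². Stock eight T75 flasks, since a joint cartilage estimate would cover only 80 cm². Do not reduce the order because CD49e staining is scarce, as it can badly underpredict binding.

3. Count the pooled supernatant and rinses, and subtract from the input. Verify the answer by counting attached cells under the microscope, because cells lost in handling otherwise score as attached. Replace the provisional multiplier with your own.

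4. Culture the unattached cells and an aliquot reserved before plating alongside the attached cells. Only a comparison of all three at the same passage shows what the coating contributed.

5. Stain for surface markers both fresh and after culture, using antibodies validated for sheep. In human septal cells, CD44 and CD90 become widespread regardless of selection, so positivity after expansion is no proof of enrichment.

6. Differentiate each population towards bone, fat and cartilage, and measure type I and II collagen RNA. Human findings disagree on the collagens and on whether unattached cells are multipotent, so neither can be assumed.

7. Base the decision on glycosaminoglycan content and matrix staining after 21 days in alginate, across several animals. Attached human cells have shown no advantage over unsorted cells in matrix or overall growth. If sheep behave likewise, use the unsorted digest. If you require progenitors, clone at low density and test sustained proliferation.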